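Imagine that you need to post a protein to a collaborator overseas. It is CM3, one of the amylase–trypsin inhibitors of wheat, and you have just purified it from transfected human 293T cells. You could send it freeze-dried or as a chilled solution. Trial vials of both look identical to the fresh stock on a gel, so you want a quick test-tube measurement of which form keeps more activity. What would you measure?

Most of you said amylase or trypsin. Yet fresh CM3 from human cells can ignore both, as can its relatives made in Pichia, and you cannot measure loss from zero. Start with α-glucosidase, which this form of CM3 can inhibit. The evidence is slim, so verify a dose response with fresh stock, checking that acarbose inhibits and a mock purification does not. Match the buffers, especially any sugar added for drying. Then divide the fresh IC50 by each vial's IC50, multiply by 100, and ship the form that scores higher.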